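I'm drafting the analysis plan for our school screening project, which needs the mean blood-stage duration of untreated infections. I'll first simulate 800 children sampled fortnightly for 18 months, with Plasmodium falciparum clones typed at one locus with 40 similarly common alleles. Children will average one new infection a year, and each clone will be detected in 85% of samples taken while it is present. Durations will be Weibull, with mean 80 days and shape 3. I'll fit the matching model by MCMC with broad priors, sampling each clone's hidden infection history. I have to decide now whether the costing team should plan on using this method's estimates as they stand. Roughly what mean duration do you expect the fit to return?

Start with how much information the simulation contains. Eight hundred children followed for 18 months will acquire about 1,200 infections. An 80-day infection spans five or six visits, and a Weibull shape of 3 gives a standard deviation near 29 days, so very few infections will fit entirely between visits.

Your typing records an allele, which means two clones sharing that allele can look like one long infection. However, each allele arrives in a given child only once per 40 years on average. The chance of it arriving again during an 80-day infection is about half a percent. Even allowing for arrivals shortly after clearance, that is too rare to stretch the mean appreciably.

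A negative sample, in turn, could mean clearance or a missed clone. At 85% detection, two consecutive misses have a probability of about 2%. Because reinfection with the same allele is rare, gaps between positives reveal the detection rate well. The model therefore has little room to confuse long, poorly detected infections with repeated short ones.

Infections crossing the start or end of follow-up would shorten a simple average, but a matching model accounts for their unseen portions. Broad priors should carry little weight against so many episodes. Sampling hidden histories can be slow, although here most start and end dates are confined to a visit or two. Dividing 29 days by the square root of 1,200, and allowing for incomplete observation, suggests a standard error near one day.

I expect the fit to return about 80 days, probably between 78 and 82, and I am quite confident of that forecast. Tell the costing team to plan on using the method's estimates without a correction factor, subject to confirming that independently started chains agree. The value they eventually cost should come from fitting the children's real data, since the simulation tests recovery only under your assumptions.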